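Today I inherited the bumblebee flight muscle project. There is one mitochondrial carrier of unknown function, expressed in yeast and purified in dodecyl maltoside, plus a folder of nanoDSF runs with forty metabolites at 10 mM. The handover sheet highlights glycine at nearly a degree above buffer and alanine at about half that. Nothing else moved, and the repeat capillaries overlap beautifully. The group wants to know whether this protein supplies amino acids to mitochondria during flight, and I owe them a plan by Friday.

What I lack is a second kind of protein. Glycine and alanine can give detergent-purified carriers an extra 0.5–1°C at only 10 mM, whatever those carriers transport. Our shifts sit right there. The overlapping traces don't help, since a nonspecific effect repeats too. Nor does the tidy chemistry: two similar solutes could share that effect and win by default if the real substrate isn't among our forty.

First, I'll recalculate the screen as ΔTm = Tm(with compound) − Tm(without compound). I need uncertainty from independent purifications, so I'll make more if these capillaries all came from one batch.

Second, and most important, I'll get carriers whose substrates have nothing to do with these hits. The phosphate, ADP/ATP, dicarboxylate and oxoglutarate carriers would do.

Third, I'll run both amino acids on all five proteins at 10 and 50 mM, keeping buffer, detergent and lipid alike wherever the proteins tolerate it. Titrating the bee protein alone would settle nothing, because general stabilization can also climb with dose.

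Fourth, I'll reference each protein to its own blank and compare them at each concentration. If they all rise together, I'll call the effect probably nonspecific. If ours rises while the rest stay within error, or rises well beyond them, I have a lead. Real glycine and alanine carriers exist, so I won't discard these by name. I won't use a fixed threshold either. The background is known from only a handful of carriers, its mechanism is unsettled, and our detergent could change its size.

Fifth, any lead goes into liposome transport assays, which get the final say, since selective stabilization only supports binding. If the protein dies on reconstitution, I'll look for support from knockdown or metabolomics.

On Friday I'll say that the present shifts could be nonspecific and that we have no convincing candidate yet. I'll ask for the comparison proteins and a broader library.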